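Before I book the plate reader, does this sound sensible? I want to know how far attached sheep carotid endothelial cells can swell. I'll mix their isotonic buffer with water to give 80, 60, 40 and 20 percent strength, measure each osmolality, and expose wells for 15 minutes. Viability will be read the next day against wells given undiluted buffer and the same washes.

Yes, run that single series. Solute choice becomes a concern when you add something to shrink cells. Attached bovine pulmonary artery endothelial cells, for example, give fewer survivors after 15 minutes in sucrose than in NaCl at equal calculated osmolality. Labs get differing results, so shrinkage work calls for comparing both locally. You are adding only water, which leaves no added solute to compare. Plot viability relative to your controls against measured osmolality, and set the swelling limit at the most dilute level before survival falls appreciably.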